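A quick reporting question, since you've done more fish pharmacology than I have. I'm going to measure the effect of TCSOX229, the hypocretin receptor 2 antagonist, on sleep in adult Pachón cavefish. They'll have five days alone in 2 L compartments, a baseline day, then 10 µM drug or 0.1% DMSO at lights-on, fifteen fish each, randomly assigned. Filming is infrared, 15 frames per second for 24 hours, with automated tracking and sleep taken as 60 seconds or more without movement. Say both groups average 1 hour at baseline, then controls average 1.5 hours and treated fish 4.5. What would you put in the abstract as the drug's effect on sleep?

The relevant comparison is with the concurrent vehicle group. Treated fish gained 3.5 hours over baseline, but controls gained 0.5 hours, which may reflect handling, solvent or continued acclimation. Subtracting that leaves 3 hours attributable to the drug. Because baselines were equal, the direct comparison of 4.5 with 1.5 hours gives the same answer. Quoting a 4.5-fold increase over baseline would overstate the effect.

The main interpretive risk is that tracking measures immobility, so sick or motor-impaired fish could be scored as asleep. However, 60 seconds of inactivity is an established sleep criterion in this species, associated with a raised arousal threshold, and more sleep is the expected result of blocking hypocretin signalling. Treated fish also remain awake by this measure for 19.5 hours a day, which argues against gross incapacitation. Impairment would have to explain much of the extra 3 hours to change the reading, and nothing described suggests that. Normal swimming speed while awake and prompt responses to a tap would provide useful support.

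The abstract could therefore read: "The hypocretin receptor 2 antagonist TCSOX229 (10 µM) increased behaviourally defined sleep in adult Pachón cavefish by 3.0 hours per 24 hours relative to vehicle (4.5 versus 1.5 hours, a threefold level; n = 15 per group)." The 95% confidence interval for that difference should be added, preferably from a model of treatment-day sleep with each fish's baseline as a covariate.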